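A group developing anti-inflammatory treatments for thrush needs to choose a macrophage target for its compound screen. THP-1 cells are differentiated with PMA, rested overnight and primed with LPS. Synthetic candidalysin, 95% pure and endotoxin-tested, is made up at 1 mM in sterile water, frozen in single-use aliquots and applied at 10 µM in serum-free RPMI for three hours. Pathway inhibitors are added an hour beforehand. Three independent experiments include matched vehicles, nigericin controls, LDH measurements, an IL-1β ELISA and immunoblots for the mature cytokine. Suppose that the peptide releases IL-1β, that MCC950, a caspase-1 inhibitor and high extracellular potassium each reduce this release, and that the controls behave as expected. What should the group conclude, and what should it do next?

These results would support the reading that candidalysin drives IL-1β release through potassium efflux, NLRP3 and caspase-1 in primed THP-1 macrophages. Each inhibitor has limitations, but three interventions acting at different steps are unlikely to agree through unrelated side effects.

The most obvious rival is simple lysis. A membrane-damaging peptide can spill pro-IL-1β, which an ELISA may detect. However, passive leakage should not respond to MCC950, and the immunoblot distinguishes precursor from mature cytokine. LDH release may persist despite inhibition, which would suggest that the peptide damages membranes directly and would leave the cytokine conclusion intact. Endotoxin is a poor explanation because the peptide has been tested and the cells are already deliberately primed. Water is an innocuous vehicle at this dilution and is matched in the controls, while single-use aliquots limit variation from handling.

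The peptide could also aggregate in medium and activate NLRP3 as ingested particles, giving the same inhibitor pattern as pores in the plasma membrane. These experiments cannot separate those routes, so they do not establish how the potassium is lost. The distinction matters if the particles come from how the stock was made, because the screen would then target a response to the preparation. Would fully dissolved toxin need NLRP3 at all? Only trying it can answer that. A small amount of experimental evidence on candidalysin indicates that water often leaves abundant microparticles, while peptide taken straight into DMSO is active at much lower doses and can release IL-1β that MCC950 does not reduce. Not every laboratory finds this, so it needs checking here.

The group should hold off selecting NLRP3 and retest with dry peptide dissolved in neat DMSO. It should titrate around 1 µM and below, keeping DMSO at 1% in samples and controls, and run the same inhibitors alongside the water preparation. Microscopy of both working dilutions will show whether they contain microparticles. If inhibition disappears along with the particles, the original result was probably an artefact of preparation. If it persists, NLRP3 becomes a defensible target for the screen.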